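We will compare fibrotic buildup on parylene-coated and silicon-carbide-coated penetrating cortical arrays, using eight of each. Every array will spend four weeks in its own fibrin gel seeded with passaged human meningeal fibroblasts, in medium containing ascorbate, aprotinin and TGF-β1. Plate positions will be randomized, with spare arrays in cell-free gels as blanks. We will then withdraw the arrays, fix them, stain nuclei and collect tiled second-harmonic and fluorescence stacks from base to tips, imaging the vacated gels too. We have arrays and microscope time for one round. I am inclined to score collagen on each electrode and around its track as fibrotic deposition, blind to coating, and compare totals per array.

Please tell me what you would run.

Withdrawal is the obvious worry, since matrix may cling to one coating and slide off the other. Electrode scores alone would then measure stickiness, but you are imaging the vacated gels and adding the two, so collagen should be counted wherever it ends up. Pre-existing collagen is also unlikely to mislead you. Passaged cells bring little with them, fibrin gives little second-harmonic signal, and your medium should preserve the gel while supporting new fibrils.

I am less comfortable with treating the two surfaces as optically equivalent. Parylene can fluoresce, and silicon carbide can generate its own second harmonic if crystalline, although the usual amorphous films should give little. Your cell-free blanks will reveal both backgrounds. Having no collagen, however, they cannot show whether the same fibril looks equally bright on each coating. Collagen sends much of its second harmonic forward, and a surface behind it can reflect that light into the objective. Silicon carbide has a much higher refractive index than parylene, so equal deposits could give unequal totals. The size and direction of the bias depend on film thickness and the underlying material, and it may prove small, but it would follow the coating through all eight replicates despite blinding.

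I would run the cultures and scoring as planned, with one calibration at the start of the microscope booking. After imaging the blanks of each coating, cast them in a single batch of collagen I gel and image a few shanks again at the same settings. Compare the signal just above each surface with that in nearby gel at the same depth. If the ratios agree between coatings, use your background-subtracted totals as they stand. If they differ, correct the on-electrode signal before adding the track signal, and treat any coating effect within the uncertainty of that correction as unresolved.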